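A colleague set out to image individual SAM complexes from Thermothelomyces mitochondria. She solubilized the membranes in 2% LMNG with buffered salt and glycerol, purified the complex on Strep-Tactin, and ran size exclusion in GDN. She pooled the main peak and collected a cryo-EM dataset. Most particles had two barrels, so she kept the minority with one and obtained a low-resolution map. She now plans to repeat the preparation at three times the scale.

Tripling the preparation would reproduce the same losses. The two-barrel particles are probably SAM copies that stuck together after leaving the membrane. Discarding them wastes most of the sample, while refining them risks mistaking a contact-induced open gate for the normal conformation.

She should change the buffers first. The essential change is to have 200 mM arginine in the membrane suspension before LMNG goes in, and to keep that concentration in the Strep-Tactin wash and eluent. She should recheck each buffer's pH and work in the cold. Her size exclusion buffer can stay as it is. Adding arginine to the old sample is no substitute, because its ability to separate existing dimers is unknown.

A small split batch, with and without arginine, will show the benefit on blue-native PAGE. That comparison should include the concentrated material, with SDS-PAGE to check for subunit loss. Conversion will probably be partial, and the best dose is unsettled, so she should use the lowest that yields mostly monomers. If none does, she can shortlist other additives by thermal unfolding and aggregation, then test them the same way.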